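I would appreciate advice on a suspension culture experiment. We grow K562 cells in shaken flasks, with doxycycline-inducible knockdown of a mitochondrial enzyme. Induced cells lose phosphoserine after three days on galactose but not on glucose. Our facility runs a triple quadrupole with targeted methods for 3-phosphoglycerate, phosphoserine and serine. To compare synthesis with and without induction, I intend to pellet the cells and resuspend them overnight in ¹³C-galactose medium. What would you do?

Inject a small volume of concentrated [U-¹³C₆]glucose directly into the three-day galactose flasks, and withdraw samples for immediate quenching after 10 and 30 minutes. Skip the resuspension, which would disturb the state you want to measure. Galactose feeds glycolysis sluggishly, while glucose can label 3-phosphoglycerate (3-PG) strongly within a window short enough for the defect to remain visible.

Use at least three flasks per condition at matched cell densities, and find the smallest effective glucose dose beforehand. Have the facility include transitions covering M+0 through M+3 for all three compounds. Correct for natural abundance and express M+3 as a share of their sum.

Look at 3-PG first. When it is well labeled and comparable between conditions, reduced label in phosphoserine and serine places the restriction downstream. Rely on the earlier sample if phosphoserine has leveled off.

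Support for the pulse comes from few cell lines, so take a sample before injection and look for accumulated 3-PG with depleted products. The result describes handling of added glucose and cannot identify the cells' usual carbon source for serine.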